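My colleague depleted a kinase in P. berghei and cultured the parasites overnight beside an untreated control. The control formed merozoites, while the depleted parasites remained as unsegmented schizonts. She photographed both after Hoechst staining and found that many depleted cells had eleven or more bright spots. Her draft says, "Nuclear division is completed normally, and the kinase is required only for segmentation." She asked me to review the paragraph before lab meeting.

The images support chromosome segregation, but they cannot establish that nuclear division finished. Plasmodium separates its chromosomes within an intact envelope, and its final nuclear division accompanies segmentation. An arrested cell with twelve spots might have only six nuclei. The most valuable addition is therefore a separate nuclear count by Giemsa. I would repeat the experiment as follows.

1. Make Giemsa-stained thin smears every two hours until after the control matures, so that a delay can be recognised. Count nuclear bodies and record merozoite formation separately.
2. At the same late time point used for the Giemsa comparison, stain an aliquot with Hoechst 33342 for ten minutes at 37°C. Label these counts "Hoechst foci".
3. Compare Hoechst histograms and mean intensity in the schizont populations by flow cytometry to assess replication.
4. Sort both counts into bins of 2–5, 6–10 and more than 10. This species typically makes 12–13 merozoites, so the top bin generally requires the last division. Start with 100 schizonts per stain and condition in each of three independent experiments.
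5. Confirm that the stains roughly agree in segmented controls, and fix the scoring if they do not. Then compare depleted with untreated parasites within each stain.

Her conclusion would be supported if DNA content and both counts were normal. If DNA is normal and foci are plentiful but Giemsa nuclei are few, the data instead suggest segregation without the final division. Expect up to about two foci per nucleus if only that division fails. If both counts are low, reduced DNA suggests unfinished replication, while normal DNA suggests impaired segregation.

Support for reading the stains this way is limited, and Giemsa may merge separate nuclei that lie close together. She should show both counts, write "consistent with", and image the nuclear envelope before stating that division finished or failed.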